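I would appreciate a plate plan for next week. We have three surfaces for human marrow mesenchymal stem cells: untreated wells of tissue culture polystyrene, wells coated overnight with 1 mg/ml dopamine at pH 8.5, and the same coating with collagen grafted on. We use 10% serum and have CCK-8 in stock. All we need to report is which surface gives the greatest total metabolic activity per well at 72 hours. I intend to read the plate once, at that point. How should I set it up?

Your endpoint is total activity per well at 72 hours, and that makes your single reading the right design.

An overnight polydopamine layer can complicate other questions. Without anything on top, it gives these cells a firmer hold but slows their division, so viability signal leads the control in the first half day and lags at 24–72 hours. Someone using one reading to claim better growth or toxicity could be misled. Because the outcome varies from lab to lab, that person should check signal and cell number early and late, and favor a light coating or collagen for growth.

You are making neither claim. Whether a surface changes the number of cells or the activity of each, the change belongs in the total you want. Set it up in the usual way.

1. Prepare all three surfaces in a 96-well plate, with about six replicate wells each. Keep the collagen wells as their own group, and rinse the coatings thoroughly.
2. Include cell-free wells of each surface, with the same medium, as blanks. Fill the outer wells with sterile buffer to limit evaporation.
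3. Seed every test well from one well-mixed suspension. About 2,000 cells in 100 µl leaves room for three days of growth.
4. At 72 hours, add 10 µl of CCK-8 to each test well and blank, avoiding bubbles. Incubate them all for the same period, typically one to two hours, staying within the linear range.
5. Read absorbance at 450 nm and subtract the matching blank from each value.
6. Repeat on independently prepared plates, and compare the means along with their variation.

You do not need earlier time points or division assays to rank these surfaces. Choose the one with the highest corrected signal, and describe it as giving the most total metabolic activity at 72 hours.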